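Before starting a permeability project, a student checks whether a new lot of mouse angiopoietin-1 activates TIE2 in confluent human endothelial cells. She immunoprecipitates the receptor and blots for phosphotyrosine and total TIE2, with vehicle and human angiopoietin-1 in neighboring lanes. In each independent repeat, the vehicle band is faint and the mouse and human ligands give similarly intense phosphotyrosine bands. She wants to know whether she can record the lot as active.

Start by comparing each phosphotyrosine band with vehicle, after dividing by the total TIE2 in its lane.

Question 1: What does that comparison support here?

Answer: Provided receptor recovery is similar and the exposures are unsaturated, it shows that the mouse protein activates human TIE2 about as strongly as the positive control at this dose. The response also holds across independent repeats.

Question 2: When would a blot leave the matter unsettled?

Answer: A nearly flat lane would be inconclusive. A weak or poorly oligomerized ligand, including one from another species, may activate only a small amount of TIE2 at cell contacts, which is swamped in the lysate. One would then stain confluent cells and measure phosphorylated over total TIE2 within junctions before declaring it inactive.

Question 3: Does this student need that extra measurement?

Answer: She does not, because her ligand already gives an intense band. Averaging over the cell can hide a local response, but it cannot create a strong one. She should record the lot as active, note the dose and cells, and begin her project.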